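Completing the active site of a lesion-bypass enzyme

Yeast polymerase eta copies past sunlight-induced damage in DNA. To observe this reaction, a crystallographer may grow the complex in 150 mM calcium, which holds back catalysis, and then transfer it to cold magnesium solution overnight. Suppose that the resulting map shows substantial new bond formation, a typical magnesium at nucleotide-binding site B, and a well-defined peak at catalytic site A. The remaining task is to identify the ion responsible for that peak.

Begin with a mixture of 0.7 calcium and 0.3 magnesium, because site A can stay mostly calcium even after a day in concentrated magnesium. Exchange at site B does not imply exchange at A. Bond formation is equally uninformative, since it records the whole soak, while occupancy records only its end.

Refine the two occupancies to a total no greater than one, holding B-factors close to those of the ligands. Treat site B and the product fraction independently, and confirm convergence from several starting ratios.

Three checks follow. A magnesium-only model should leave positive difference density or an abnormally low B-factor if much calcium remains. Loosely restrained oxygen distances should lie between 2.1 Å for magnesium and 2.3-2.5 Å for calcium, although sodium also gives the longer values. Finally, calcium should produce an anomalous peak, whose absence matters only when sulfur or phosphorus peaks are visible.

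The starting ratio has narrow support, and this enzyme may exchange fully. Quote approximate occupancies, and accept a light ion when no excess scattering appears.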